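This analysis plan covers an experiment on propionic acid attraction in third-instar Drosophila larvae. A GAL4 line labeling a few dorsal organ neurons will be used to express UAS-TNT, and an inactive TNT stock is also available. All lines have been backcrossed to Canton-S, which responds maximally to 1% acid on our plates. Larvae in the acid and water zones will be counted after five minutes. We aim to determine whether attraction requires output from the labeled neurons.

The conventional analysis would compare active with inactive TNT under the driver at 1%. However, the active strain alone can lose attraction at a dose that saturates wild type, despite backcrossing, and so imitate successful silencing. No general size is established for this bias, so we will measure it.

We will add each TNT line crossed to Canton-S. The three control genotypes will be piloted at several concentrations, including 1% and 5%. The lowest that attracts all three robustly and similarly will be locked before silenced larvae are tested.

All four genotypes will run concurrently, each on 20 plates of 50 larvae. Plate scores, (acid − water)/(acid + water), will enter a driver-by-TNT-form ANOVA. We will declare a requirement only if post-hoc tests put silenced larvae below both driver with inactive TNT and active TNT alone. We will report (driver active − driver inactive) − (active alone − inactive alone) with its confidence interval.

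An unrelated driver and, if available, a receptor mutant will provide further checks. Conclusions will apply only to the locked concentration.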